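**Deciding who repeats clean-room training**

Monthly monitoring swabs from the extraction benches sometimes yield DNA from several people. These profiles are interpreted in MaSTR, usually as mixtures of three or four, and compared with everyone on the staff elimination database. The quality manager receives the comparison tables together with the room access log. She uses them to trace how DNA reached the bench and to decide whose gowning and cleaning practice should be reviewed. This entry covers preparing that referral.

1. Rank staff by Overall LR, after confirming its definition in our version. Although labelled "sub-sub-source", it addresses presence in any position. For N unrelated unknowns, it multiplies locus LRs within each position, sums those products and divides by N.

2. Never refer anyone on the Simple ("sub-source") LR. It does not hold position constant, so one excess contributor can make uninvolved staff score above 1 and send the investigation astray.

3. Run every plausible count and flag changed conclusions, because counting too few can conceal a real minor source.

4. Set the referral threshold using known mixtures, including overcounted ones, and simulated non-contributors. At most about one in x should reach x. Local checks matter because outside evidence is limited and does not cover relatives.

5. Repeat the runs, looking for agreement within about a factor of ten. Reamplify weak extracts where possible, because dropout can change results drastically.

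6. Consult the access log for staff whose Overall LRs remain above the threshold, so that retraining follows a credible contamination route.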